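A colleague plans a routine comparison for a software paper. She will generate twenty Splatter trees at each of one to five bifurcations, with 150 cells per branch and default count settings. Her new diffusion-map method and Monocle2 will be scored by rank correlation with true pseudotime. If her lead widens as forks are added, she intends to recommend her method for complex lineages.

A widening lead would not yet support that recommendation. Splatter trees like these often embed with branch ends and junctions beside earlier segments. Monocle2's pseudotime accuracy falls as such short-circuits increase, while diffusion-map methods keep theirs. On more complex, sparsely sampled PROSSTT trees, short of the very largest, tools using Monocle2's embedding come out ahead instead.

She should repeat the whole design in PROSSTT, keeping the same bifurcations and cells per branch. She should also score branch assignment, where diffusion maps lead on both simulators, and present both measures level by level.

If her lead appears only in Splatter, she should measure gaps between non-adjacent branches in the noise-free means, scale them by branch length, and compare them with matched trees built to diverge. Too little divergence is the probable cause of the crowding, but noise and embedding have not been ruled out. Well-separated branches would let the win count, while much smaller gaps would make it specific to those simulations.

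I would approve the broad recommendation if her lead holds on both simulators.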